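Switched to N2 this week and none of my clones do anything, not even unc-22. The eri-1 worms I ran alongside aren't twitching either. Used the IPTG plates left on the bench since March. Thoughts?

It's almost certainly the plates. IPTG and the antibiotic both deteriorate during long storage at room temperature, and unc-22 failing in eri-1 as well means the switch to N2 isn't the explanation.

1. Pour fresh NGM with 1 mM IPTG and 25 µg/ml carbenicillin, added once the agar cools to about 55°C. Use fresh or properly frozen IPTG stock. Store the plates dark at 4°C and use them within about two weeks.

2. Restreak the clones from frozen stocks on ampicillin and tetracycline, since old cultures can lose activity. Grow overnight with ampicillin alone, seed, and induce overnight at room temperature.

3. Put L4s of both strains on unc-22 and empty vector, then score their progeny after three to four days at 20°C. One old plate seeded with the same culture will confirm the diagnosis. A drop of 1% nicotine makes weak twitchers obvious, as they keep twitching while normal worms become paralysed.

If fresh plates fail too, replace the IPTG powder, sequence the unc-22 insert and check that the host is HT115, since ordinary cloning strains lack T7 polymerase.

Treat this week's negatives as untested, and rerun them once the control twitches. Keep eri-1 alongside, because some clones really will be weaker in N2.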